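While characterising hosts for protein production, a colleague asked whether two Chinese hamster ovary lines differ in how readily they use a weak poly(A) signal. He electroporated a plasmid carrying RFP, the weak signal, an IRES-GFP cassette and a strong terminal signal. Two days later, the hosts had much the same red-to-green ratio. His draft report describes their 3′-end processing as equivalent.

The report shows only that the hosts treat newly delivered plasmid similarly. Real differences in poly(A)-site choice can shrink on such templates and reappear once the same reporter is integrated. Chromatin, elongation rate and copy number are possible explanations, but none is established. His assay remains suitable for ranking signals within one host, although success there would not validate a comparison across hosts.

I recommend the following revision.

1. Integrate an inducible version using piggyBac, alongside a control with the weak signal deleted. Make three separate polyclonal pools of each in each host to average over insertion sites.
2. Select for about a fortnight. Continue until an unselected, transposase-free culture stays dark when induced.
3. Induce the hosts together and run flow cytometry about 48 hours later.
4. Subtract the host's control value from each pool's median log2(RFP/GFP) in RFP-positive cells. The higher-scoring host uses the weak signal more.

This advice rests on few cell lines, so confirm the direction using proximal-to-distal ratios in several native hamster genes.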